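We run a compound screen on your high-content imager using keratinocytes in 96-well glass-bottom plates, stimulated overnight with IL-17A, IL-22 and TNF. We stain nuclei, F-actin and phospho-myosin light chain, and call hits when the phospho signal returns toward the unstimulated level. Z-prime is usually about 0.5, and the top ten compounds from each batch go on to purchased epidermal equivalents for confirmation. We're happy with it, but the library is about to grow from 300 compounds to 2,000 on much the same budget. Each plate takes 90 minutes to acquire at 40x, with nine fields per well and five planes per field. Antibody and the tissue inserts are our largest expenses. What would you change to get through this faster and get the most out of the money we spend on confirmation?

I'd switch to 20x, four fields and one autofocused plane, cutting 45 images per well to four. Reimage an existing plate first to check that Z-prime and hit ranking hold, since 0.5 leaves little margin. If they slip, try projecting three planes.

Titrate the antibody, then pilot 384-well plates, which need roughly a third of the volume per well. Screen once and replicate only the hits.

For confirmation, stop sending ten per batch, which spends inserts on weak batches. Normalise to plate controls, rank across the library, and retest the best 60 or so in dose response. Use your nuclear and actin channels to reject toxic compounds, and counterscreen unstimulated cells to flag general myosin inhibitors. Send only the best 15 to 20, spanning different mechanisms, into tissue.

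Judge those on E-cadherin and barrier rescue. Psoriasis-like cytokines can lower phospho-myosin in stratified epidermis, so further suppression needn't mean recovery. Your mix may differ, so check the direction in existing control inserts before scaling up.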